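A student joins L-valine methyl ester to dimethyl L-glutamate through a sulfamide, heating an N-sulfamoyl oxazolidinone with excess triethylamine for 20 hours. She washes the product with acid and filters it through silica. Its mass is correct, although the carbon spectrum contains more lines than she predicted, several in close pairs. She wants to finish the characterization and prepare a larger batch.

**Question 1. What might the extra lines mean?**

They may belong to a substantial amount of a second diastereomer. Prolonged heating with base probably removes and replaces α-hydrogens, allowing inversion. For independently inverted fractions p and q, the unwanted diastereomer's share is p(1−q) + q(1−p). Inverting 10% at each centre gives 18%, and complete racemization gives about half. Its mass is identical, acid washing leaves it behind with the product, and a silica plug is unlikely to separate it.

**Question 2. How should she prepare the next batch?**

She should never let heat and base act together.

First, she heats the glutamate ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base. This takes 24 hours between 60 °C and reflux, with a trap for acidic gases.

Next, she evaporates, stirs the residue in ether for an hour, filters and concentrates the filtrate.

She uses this crude sulfamoyl chloride directly, at about 0.14 M in dichloromethane, with 1.1 equivalents of valine ester hydrochloride. After cooling in ice, she adds triethylamine last. She can start with 1.3 equivalents, but full neutralization requires about 2.1, so a stalled reaction needs more, added cold.

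Finally, she stirs for 30 minutes at room temperature, washes with 1 M hydrochloric acid and brine, and chromatographs.

**Question 3. How will she know whether the configuration survived?**

She must measure it, since the evidence is narrow and the mechanism untested. In both crude and purified samples, she looks for paired α, β and carbonyl signals, some of which may coincide. Resolved methoxy or NH proton signals, or HPLC, give the ratio. Spiking with a reference made from D-valine ester tests whether the isomers are resolved. LC-MS distinguishes symmetrical byproducts from epimers, and enantiomeric purity needs chiral HPLC.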